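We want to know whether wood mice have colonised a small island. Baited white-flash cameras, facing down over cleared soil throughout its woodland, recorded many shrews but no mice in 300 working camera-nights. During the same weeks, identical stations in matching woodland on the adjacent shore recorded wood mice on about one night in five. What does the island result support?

Ordinarily, blank cameras suggest absence, a reading that fails when residents rarely approach the setup. Evidence on how often that happens is mixed, so check the target's own rate. Here the shore supplies it: p ≈ 0.2.

One camera-night misses resident mice with probability 1 − p. Independent misses multiply, so n nights detect them with probability P = 1 − (1 − p)^n. With n = 300, P is effectively 1, and it exceeds 99% even at a tenth of that rate. Report wood mice as probably absent, as usual.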